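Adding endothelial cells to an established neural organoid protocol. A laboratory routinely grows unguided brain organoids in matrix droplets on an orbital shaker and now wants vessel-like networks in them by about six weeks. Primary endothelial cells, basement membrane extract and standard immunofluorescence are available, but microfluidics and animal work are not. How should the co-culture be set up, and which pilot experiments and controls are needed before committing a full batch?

I would add the endothelial cells at the usual embedding, around day 8 to 10, which leaves neural induction undisturbed. For each organoid, mix 5 µL of passage 3 to 5 cells with 20 µL of cold matrix, giving 80% gel, and set for 30 minutes at 37 °C. Keep them static for four days before shaking gently, adding 50 ng/mL VEGF at each feed.

Run the pilots in this order:

- Confirm that the cells form tubes on matrix overnight.
- Culture each partner for a week in neural medium containing 0, 12.5, 25 or 50% endothelial medium, and choose the lowest proportion that sustains the endothelium.
- Compare 5,000, 20,000 and 50,000 cells, with six to eight organoids each, sampling at weeks three and six.
- Matrices vary, so try 70, 80 and 90% gel on shaken organoids, scoring intact droplets and networks. Geltrex droplets break easily around 60%.

Include organoids without endothelial cells in both standard and co-culture medium, endothelial-only droplets, and secondary-only staining controls. Poor networks in gel alone don't rule out a concentration, because the droplet delivers cells to the organoid surface as it degrades.

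Stain sections for CD31 or VE-cadherin, SOX2, TUJ1 and cleaved caspase-3, and use whole mounts to judge connectivity. Scale up when, say, 70% show branched networks entering healthy neural tissue in two independent batches. Expect mostly peripheral, unperfused networks.

If few cells arrive, attach them overnight in a low-attachment U-bottom well before embedding. If cells stay on the surface, try mixing in 10 to 20% at initial aggregation, rechecking neural identity. If networks form and then regress, add pericytes at about one per five endothelial cells.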